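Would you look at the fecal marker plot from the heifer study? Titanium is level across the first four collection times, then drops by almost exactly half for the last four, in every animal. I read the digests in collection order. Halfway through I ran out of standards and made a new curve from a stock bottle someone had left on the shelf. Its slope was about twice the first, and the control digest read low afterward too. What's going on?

The borrowed stock is almost certainly about twice as concentrated as you assumed. That would double the slope and halve every result calculated from it, including the control. Because you read in collection order, the change of curve looks like a time effect.

The quickest check is to compare the control's raw absorbance before and after the switch. If it barely moved, the digests and instrument are fine, and the likely explanations are these:

- The stock was made stronger, was mislabeled or has evaporated. Replace it with one you prepare yourself.
- The new standards were diluted incorrectly. Check your volumes against the label concentration.
- The label gives elemental titanium and you calculate as titanium dioxide. That makes the slope 1.67 times steeper, so check the exact slope ratio.

For now, recalculate the last four collections with the first curve. If the control returns to its expected value, the step should disappear too.

For final numbers, make fresh stock from dried titanium dioxide, digested like the samples and matched for acid and peroxide. Reread the control and a few digests from each half. If they disagree with the recalculated values, reread everything in random order on one curve, with the control every ten samples or so. Keep the digests until then, since you shouldn't need to digest anything again.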